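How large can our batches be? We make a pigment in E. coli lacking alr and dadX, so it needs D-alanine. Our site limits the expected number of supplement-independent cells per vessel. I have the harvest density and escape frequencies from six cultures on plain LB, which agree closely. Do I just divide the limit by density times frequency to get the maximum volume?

**Best answer:** Yes, but that frequency could make your vessel roughly ten times too large. LB can miss escapees, probably because their weak walls burst, and close replicates cannot reveal this.

Replate the same washed cultures on LB and on osmoprotective agar (finally 37.5 g/L brain-heart infusion, 100 g/L sucrose, 5 mM magnesium sulfate and 10 g/L agar). Wait for counts to plateau, confirm colonies on their original medium, and divide by viable cells plated. Size the vessel from the higher frequency. Don't simply multiply by ten, since your strain's gap may differ.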